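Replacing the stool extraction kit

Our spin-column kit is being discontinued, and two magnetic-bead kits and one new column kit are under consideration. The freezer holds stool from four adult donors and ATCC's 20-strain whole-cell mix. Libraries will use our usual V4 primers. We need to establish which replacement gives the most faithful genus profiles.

Read shares arise from cell numbers, DNA release, 16S copy number and amplification, so they reflect the cell preparation as well as the kit. ATCC's mix can read about one-third Bacillus, roughly five times nominal, even with sound methods.

1. Add Zymo's whole-cell mock, because one product cannot separate its own quirks from kit error.
2. Extract both mocks, blanks and each donor's stool twice per kit. Keep donors separate to preserve biological variation.
3. Sequence matching DNA standards to locate faults downstream of extraction.
4. Divide observed genus shares by expected shares, where expected is cell fraction times 16S copies, normalised to one. Roughly threefold error is tolerable for cells.
5. Record, but do not rank on, a mock that all kits severely skew alike while passing the other. Adjusting lysis to fit it could bias real samples.
6. Select on the remaining mock, blanks and workload, checking that donor differences dwarf kit differences.

The Bacillus excess is unexplained and thinly documented, so verify it by qPCR or with a fresh lot.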